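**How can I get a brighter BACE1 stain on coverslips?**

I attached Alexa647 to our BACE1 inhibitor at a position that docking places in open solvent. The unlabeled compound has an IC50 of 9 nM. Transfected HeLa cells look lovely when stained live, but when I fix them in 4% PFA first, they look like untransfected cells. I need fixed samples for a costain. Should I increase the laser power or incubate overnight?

A fluorophore is about as big as a small-molecule inhibitor, so the enzyme encounters the whole conjugate as a new ligand. Your 9 nM value belongs to a different molecule, even with the attachment point in solvent.

Alexa647, a cyanine, can leave a probe roughly two orders of magnitude weaker than a sulfonated rhodamine would. Such a probe may light up live overexpressing cells and fail after PFA. Exactly why fixation hurts is unsettled, but neither more light nor more time restores affinity. I would do the following.

1. Remake the probe with Alexa488. Alexa568 is useful if green is taken, although it may give more nonspecific background.
2. Measure the parent, the old probe and the new probe in the same inhibition assay, since values from different methods may disagree. Add probe-only wells so that dye fluorescence is not mistaken for product.
3. Verify binding another way. In fluorescence correlation spectroscopy, adding BACE1 should produce a slowly diffusing component.
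4. Calculate the occupied fraction as c/(c + Kd), where c is free probe. For illustration, 150 nM probe fills 97% of sites if Kd is 5 nM, but 23% if it is 500 nM, and washing lowers this further. Substituting IC50 gives only a rough estimate.
5. Apply 100 to 300 nM to fixed cells for 15 minutes at room temperature, wash, and adjust for contrast. A pH 7.4 buffer is fine. Permeabilize to reach internal enzyme, because these probes do not cross intact membranes.
6. Stain unfixed coverslips in parallel. If they alone work, label first and fix afterward.
7. Confirm that preincubation with about 2 µM unlabeled inhibitor removes the signal, and that an active-site mutant does not stain.

Alexa488 is a starting bet supported by limited evidence. Some rhodamines, including silicon rhodamine, can badly weaken an inhibitor, so do not skip the potency measurement.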